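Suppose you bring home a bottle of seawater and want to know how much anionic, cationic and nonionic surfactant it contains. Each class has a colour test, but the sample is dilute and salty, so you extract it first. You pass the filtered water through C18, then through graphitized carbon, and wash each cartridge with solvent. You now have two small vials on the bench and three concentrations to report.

Think about what those cartridges have done for you. Besides concentrating the sample, they have partly sorted it. Most recovered anionics are in the C18 vial, most recovered cationics are in the carbon vial, and nonionics are in both.

Pour the vials together and you lose that advantage. Anionics probably pair with cationics and keep the dye from binding, so a class that is present can read as zero. Cationics also add colour in the cobalt thiocyanate test, which you would wrongly credit to nonionics.

So dry each eluate by itself, redissolve it in a known volume of water, and perform all three tests on each, since the sorting is imperfect. Subtract the appropriate cartridge blank, divide by the calibration slope, and allow for any extra dilution. For each class, multiply each extract's concentration by its volume, add the two amounts, and divide by the seawater volume.

Some masking can survive, so spike replicate extracts with cationic standard and see how much you recover. Even then, extraction losses make your cationic figure a likely underestimate.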